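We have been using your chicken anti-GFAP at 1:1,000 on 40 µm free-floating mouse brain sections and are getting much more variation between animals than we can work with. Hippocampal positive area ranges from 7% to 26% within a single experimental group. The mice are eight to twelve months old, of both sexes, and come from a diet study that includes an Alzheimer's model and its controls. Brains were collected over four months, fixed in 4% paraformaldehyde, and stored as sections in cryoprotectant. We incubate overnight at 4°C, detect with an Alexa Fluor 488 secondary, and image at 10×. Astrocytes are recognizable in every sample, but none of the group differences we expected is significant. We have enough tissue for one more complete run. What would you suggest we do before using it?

Hold the remaining tissue until you have reanalyzed your existing images. Recognizable astrocytes in every sample suggest the antibody is working, and the likeliest sources of spread are age and sex, fixation or staining batch, and sampling or thresholding.

Plot each animal's value against age, sex, fixation duration, collection date and staining batch. Amyloid pathology can change considerably between eight and twelve months, so trends with age or sex belong in your statistical model. Similar scatter in controls, or values that track background brightness, would point toward technique. Remeasure blind at matched hippocampal levels, excluding white matter, with background subtraction and one threshold rule. This may make restaining unnecessary. In some amyloid cohorts, GFAP loss between plaques may offset gains around them and hide group differences. If you see clusters, check by size-filtering the same masks and comparing clustered and total area by subregion.

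If the spread remains unexplained, spare a few sections from high and low animals and stain them together at 1:500, 1:1,000 and 1:2,000 for 48 hours at 4°C with 0.3% Triton, including a no-primary control. If the animals converge, staining was the problem. If long-fixed samples stay weak, try citrate retrieval at pH 6 and 80°C for 30 minutes. Granular signal without primary suggests lipofuscin, which a far-red secondary and an autofluorescence quencher should reduce.

For the final run, stain about six matched sections per mouse in one batch and image with identical settings. Add an amyloid co-stain, because variation that tracks plaque burden is probably real, and the diet effect may simply be small or absent.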